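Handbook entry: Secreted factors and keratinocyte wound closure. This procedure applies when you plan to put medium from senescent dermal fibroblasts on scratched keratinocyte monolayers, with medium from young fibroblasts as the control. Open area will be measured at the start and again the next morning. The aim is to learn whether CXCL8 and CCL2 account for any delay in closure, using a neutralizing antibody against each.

A closure value reflects everything acting on the cells, including chemokine that is present normally. An antibody binds that normal supply as well as any surplus. In Swan-71 trophoblasts given medium from Brucella-infected decidualized stromal cells, the two antibodies restore closure at 0.5 µg/mL each, but twice that fails and slows the control. Loss of a needed baseline is the likely cause. The effect is not established for keratinocytes, so find your dose as follows.

1. **Test your planned dose and half of it.** This matters most, because a lone high dose could make an important factor look irrelevant.
2. **Try the antibodies singly and together.** The pair can work at a dose where either alone fails.
3. **Put every dose into both media.** The young-fibroblast wells reveal what the antibody does to normal migration.
4. **Add antibody-free wells and isotypes matched for total antibody.** These supply the reference and reveal nonspecific slowing.
5. **Preincubate for an hour and leave the antibodies in.** This allows binding before the cells meet the medium.
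6. **Read while the control gap is still open.** Fully closed wounds conceal differences in speed.
7. **Judge rescue against young-fibroblast medium without antibody.** Matching a control that has itself been slowed is not recovery.
8. **Inspect the isotype wells.** If they are slowed, change the reagent. Normal closure there does not prove a lost baseline, since the isotype may lack a contaminant found in the neutralizing preparation.
9. **Choose the next dose.** Keep the planned dose if it fully rescues without boosting the control and the isotype is inert. If neither dose rescues and the control is unchanged, widen the range before dismissing the chemokines. If the planned dose rescues less than its half, or slows the control without rescuing, titrate down.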